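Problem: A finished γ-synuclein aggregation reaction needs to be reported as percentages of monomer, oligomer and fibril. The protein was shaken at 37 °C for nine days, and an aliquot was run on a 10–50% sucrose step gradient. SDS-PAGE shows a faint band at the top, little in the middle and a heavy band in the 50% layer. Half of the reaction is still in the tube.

Pellet the fibrils first, spinning the remaining reaction in sucrose-free buffer at 100,000g for 30 minutes. Dense oligomers can share the 50% layer with fibrils, but they stay in this supernatant, so your heavy band may contain both. Divide supernatant concentration by unspun concentration to get s. Immediately run the supernatant on the gradient (113,000g, 4 hours) and find m, the share of recovered protein running with a fresh monomer control. Count everything deeper as oligomer. Report fibril as 100(1 − s)%, monomer as 100sm% and oligomer as 100s(1 − m)%.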